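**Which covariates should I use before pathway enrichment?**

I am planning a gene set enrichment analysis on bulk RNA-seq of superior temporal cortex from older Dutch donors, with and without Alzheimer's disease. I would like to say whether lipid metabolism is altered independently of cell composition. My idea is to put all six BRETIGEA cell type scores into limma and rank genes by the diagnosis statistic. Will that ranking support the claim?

**Best answer**

Take the oligodendrocyte progenitor (OPC) score out of your default design, and adjust for neurons, astrocytes, oligodendrocytes, microglia and endothelial cells.

In temporal cortex from donors like yours, BRETIGEA's OPC markers barely move together. Expect a median pairwise correlation of about 0.1, where the other sets give about 0.4 to 0.8. The software produces a normal-looking OPC column regardless, so you would be telling readers that your pathways are independent of a cell type you had not reliably measured. With the digital sorting algorithm, OPC estimates also shift with marker choice, although that is known from runs using fewer markers for OPCs, which could itself add instability.

If you want OPCs back in, test them before looking at any enrichment results:

1. On normalised expression, compute Pearson correlations across samples for all pairs among each type's top 100 markers, and take the median for each type.
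2. Repeat with random genes matched for expression level, to see how much correlation comes for free.
3. Draw 25 markers at random from each type's top 250 and estimate composition. Do this 100 times.
4. For each type, correlate the estimates between draws.
5. Restore OPCs only if their median reaches roughly 0.4, sits well above the random genes, and their draws agree about as well as those of the other types.

Treat 0.4 as a rule of thumb. Clearing it shows that the markers agree, which is less than showing that they count OPCs accurately.

The five-type model has been used in practice, but without a comparison against keeping OPCs, so don't advertise it as giving a better ranking. A real OPC shift could still contribute to your lipid result.

Unless OPCs pass, rank genes from the five-type model, run the enrichment, and word your claim as "after adjustment for five cell types, with OPCs unmodelled."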